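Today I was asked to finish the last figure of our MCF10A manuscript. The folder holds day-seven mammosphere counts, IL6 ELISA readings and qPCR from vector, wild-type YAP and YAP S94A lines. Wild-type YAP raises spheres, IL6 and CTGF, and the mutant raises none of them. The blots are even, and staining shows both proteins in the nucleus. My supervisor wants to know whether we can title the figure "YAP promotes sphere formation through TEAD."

Approving that title today could put the conclusion backwards. In cells of this type, S94A can wipe out IL6 induction and sphere formation while TEAD depletion pushes both up. The mutant is also poorer at associating with serum response factor (SRF). Even blots, nuclear staining and lost target expression cannot tell me which missing partner matters.

The figure needs to be built around TEAD knockdown in the wild-type YAP line.

First, I'll measure the paralogs and knock down the expressed ones together, probably with stable shRNA against TEAD1, TEAD3 and TEAD4.

Second, I'll put control or TEAD shRNA into both the vector and wild-type lines, adding an SRF pair if I can. Hyperactive YAP stays in the freezer, because anchorage-independent growth would muddy the counts.

Third, I need to see CYR61 and ANKRD1 go down before interpreting anything. Our usual CTGF assay reports on both TEAD and SRF.

Fourth, for spheres and IL6 separately, I'll take YAP minus vector in each background and divide the knockdown result by the control result. Plotting raw values will expose baseline changes. A ratio around zero in healthy cells would support the title, whereas one or above would count against it. In between, I would suspect partial dependence or insufficient knockdown.

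Fifth, I'll re-express resistant TEAD in wild-type, DNA-binding-defective and YAP-binding-defective forms. The readouts may diverge, since lowering IL6 again need not require the intact complex even when reversing the sphere increase does.

Should TEAD prove unnecessary, I'll nominate other factors by target-set enrichment among genes induced within hours of YAP activation, and knock each down. Then I'll compare candidate binding to wild-type and mutant YAP, and test by ChIP whether candidate depletion reduces YAP at target promoters.

The SRF explanation has little independent support and should not be assumed for luminal cells. Our discussion must also admit that residual TEAD could contribute and that co-immunoprecipitation does not establish direct contact.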